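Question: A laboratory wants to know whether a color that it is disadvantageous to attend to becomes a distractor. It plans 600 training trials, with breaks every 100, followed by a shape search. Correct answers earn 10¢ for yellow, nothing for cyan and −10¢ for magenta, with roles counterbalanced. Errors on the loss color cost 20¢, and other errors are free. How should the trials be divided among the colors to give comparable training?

Model answer: Allocation depends on what each trial teaches, and in one condition a right answer averts a larger penalty. Behavior that improves the outcome tends to be learned, whether the improvement lies above or below zero. Attending to magenta is worth 10¢, exactly as for yellow. With 200 trials apiece, both would be expected to capture attention, probably through relative reward, and the laboratory would learn nothing about disadvantageous attention.

The payoffs must change first. All errors and timeouts should score zero. Correct magenta answers should lose 10¢ on 80% of occasions and win 10¢ on 20%, with yellow reversed and cyan unpaid. Responding survives this arrangement, but loss accuracy runs several points below gain accuracy. Equal trial numbers would thus give magenta fewer successful selections, which might itself reduce capture.

The division should therefore be adaptive. On each trial, present the color with the lowest running count of correct answers, choosing randomly among ties. Counts stay within one of each other, and loss trials outnumber gain trials by roughly a fifth. Because some misses could be intentional, ask afterward why money was won or lost, and compare capture in those who do and don't mention color. Finding neither loss capture nor an interaction with awareness weakens the withholding explanation without eliminating it.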